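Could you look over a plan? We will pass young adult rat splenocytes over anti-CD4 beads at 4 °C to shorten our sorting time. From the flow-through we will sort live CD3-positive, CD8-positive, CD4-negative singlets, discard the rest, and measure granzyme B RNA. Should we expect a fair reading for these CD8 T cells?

Removing cells by one antigen always makes me ask who else displays it, because unsuspected populations get removed along with the intended one. That distorts a result when those bystanders, or their absence, contribute to the measurement.

Your beads probably will catch bystanders. In rats, unlike mice, most marginal zone B cells carry CD4, nearly half at T-cell levels, so depletion should remove many while leaving follicular B cells. Someone studying B cells would have a skewed sample.

You, however, keep only CD3-positive cells, so every B cell is thrown away, whether at the magnet or at the sorter. Their route to the waste cannot change your answer. Expect a fair reading, and deplete, sort and extract as planned.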